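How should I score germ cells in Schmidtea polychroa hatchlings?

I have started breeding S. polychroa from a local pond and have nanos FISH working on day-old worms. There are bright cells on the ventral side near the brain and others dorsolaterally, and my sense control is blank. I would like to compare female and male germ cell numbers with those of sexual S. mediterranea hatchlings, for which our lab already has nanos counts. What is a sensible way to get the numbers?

Most people would count every nanos cell and put the two species side by side. That already fails for your reference species. In day-old sexual S. mediterranea, expect around 60% of the nanos cells near the brain to be negative for piwi-1 and probably somatic. Female counts come out roughly 2.5 times too high, although dorsolateral male counts are fine. A blank sense control cannot warn you, because the nanos transcript is really there.

I don't know whether S. polychroa does the same, so find out directly.

1. Make a probe for its piwi-1 ortholog. Stain age-matched hatchlings of both species for nanos and piwi-1 in different channels, plus DAPI. This is the essential change. Keep nanos, since piwi-1 also picks up neoblasts.
2. Take confocal stacks, treating the anteroventral and dorsolateral areas separately and leaving out the eyes.
3. Look for crisp neoblast staining at your scoring depth. In S. mediterranea, almost all dorsolateral nanos cells should also have piwi-1. Troubleshoot detection if either check fails.
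4. Call each channel on its own, and accept a cell only if both signals wrap the same nucleus in one plane. Projections create false overlaps.
5. Report double positives per worm for each area, with nanos-only cells in another column.
6. To rescue your lab's old counts, multiply them by the fraction of nanos cells that have piwi-1 in the matching area, using variation among animals for uncertainty. Failing that, 0.4 for female and 1.0 for male give estimates for day-old sexual S. mediterranea only. Never apply them to S. polychroa.

Someone may suggest klf4l instead. In S. mediterranea hatchlings it labels nearly all male germ cells but only a bit over half the female ones, so reserve it for defining subsets.

The evidence behind these proportions is slim, and the identity of the excluded cells is unconfirmed. Your double stain will at least test the proportions.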